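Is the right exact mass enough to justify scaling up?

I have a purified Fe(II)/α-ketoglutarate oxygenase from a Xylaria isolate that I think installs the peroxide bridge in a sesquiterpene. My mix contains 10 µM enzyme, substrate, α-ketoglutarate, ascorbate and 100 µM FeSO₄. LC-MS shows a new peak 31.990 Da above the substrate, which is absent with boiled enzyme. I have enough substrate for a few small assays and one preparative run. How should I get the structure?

The natural first move is to multiply that recipe and take the peak to NMR, but you could end up solving the wrong compound. Most of your iron is unbound, and ascorbate keeps it reduced. Free Fe(II) can break an O–O bond and produce an isomer with exactly the same mass.

First run the assay without FeSO₄, using protein purified without chelators. The iron it carries may be enough. Run your current recipe alongside, quench both without acid, and overlay the +31.990 Da chromatograms.

If iron replaces one peak with another, scale up the unsupplemented reaction. This advice rests on sparse evidence and an inferred mechanism, so treat a little isolated product with Fe(II) and ascorbate, without enzyme, and look for the second peak. If both recipes give the same products, yours is fine. If omitting iron abolishes activity, load the protein with iron and desalt it, or titrate up to about one equivalent.

Save some product for hydrogenolysis over Pd/C. A gain of 2.016 Da supports the bridge, which NMR shows only indirectly.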